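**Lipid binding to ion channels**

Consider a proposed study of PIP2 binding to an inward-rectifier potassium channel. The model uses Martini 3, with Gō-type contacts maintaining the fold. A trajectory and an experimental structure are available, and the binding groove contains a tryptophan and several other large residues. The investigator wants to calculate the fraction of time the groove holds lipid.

Inspect side chains before counting. In monoamine transporters under Martini 2.2 with ElNeDyn, a tyrosine swings into the membrane and considerably changes cholesterol binding. Whether Martini 3 channels share this behavior is unsettled, but it could skew occupancy unnoticed.

Plot each bulky groove residue's tip-to-core distance against its value in the experimental structure mapped to beads. If orientations hold, report the occupancy. If one flips, compare inward and flipped frames, keeping the run if both are plentiful and agree. Otherwise, consult atomistic evidence. Try an inward restraint where that evidence supports it or is inconclusive, and report both versions.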